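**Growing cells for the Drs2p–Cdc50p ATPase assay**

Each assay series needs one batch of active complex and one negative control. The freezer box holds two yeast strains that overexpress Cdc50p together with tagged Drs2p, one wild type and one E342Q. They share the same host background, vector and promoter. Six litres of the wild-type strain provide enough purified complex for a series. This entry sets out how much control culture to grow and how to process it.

Most people would simply grow six litres of each, and that is correct for these strains. Equal volumes fall short when Drs2p carries D560N, because changing the phosphorylated aspartate greatly reduces expression of both subunits. Our stock carries E342Q, which blocks dephosphorylation, keeps Cdc50p bound and purifies as well as wild type.

1. **Grow and induce six litres of each strain together.** Their yields should be comparable, so the control needs no extra flasks.
2. **Purify both identically and elute in the same volume.** This keeps any contaminating ATPases comparable between the samples.
3. **Run equal eluate volumes on the routine gel.** Similar bands for both subunits confirm that neither batch was lost during handling.
4. **Assay both with and without phosphatidylinositol-4-phosphate, keeping phosphatidylserine present.** The difference measures the flippase, whereas the total rate can include contaminants too scarce to see on a gel.
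5. **Accept the control if it has a similar background and no lipid stimulation.** With equal amounts of complex present, the missing activity can be assigned to the mutation.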